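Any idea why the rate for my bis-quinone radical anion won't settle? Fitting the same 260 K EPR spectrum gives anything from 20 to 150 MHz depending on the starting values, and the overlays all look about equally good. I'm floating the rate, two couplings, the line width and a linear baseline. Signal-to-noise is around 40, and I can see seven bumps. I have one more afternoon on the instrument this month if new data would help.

Most likely the rate is trading off against the line width and couplings, and seven bumps at one temperature cannot separate them. Confirm this by fixing the rate at values from 10 to 300 MHz and refitting everything else. A flat chi-squared profile means the rate is undetermined, while separate dips suggest competing slow and fast solutions.

Use the afternoon for a temperature series. Start as cold as the solvent stays comfortably fluid, aiming for the localised couplings, then go as warm as the radical tolerates for the averaged pattern. Fill in three or four temperatures, including 260 K. Allow ten minutes to equilibrate, aim for signal-to-noise near 100, and save extra time for the extremes.

Degas the sample and keep it near 0.2 mM, with little neutral parent, since oxygen and intermolecular exchange also broaden lines. Check first that halving the modulation and reducing the power leave the shape unchanged.

Then fit all spectra together, with shared couplings, an Arrhenius rate and a smoothly varying width. If you can make the matching mono-quinone anion, bring it along, because it constrains both couplings and width even if cooling never stops the hopping. Its width may hide unresolved proton couplings, which hopping also averages, so fixing that width unchanged can bias the rate. To check, add those protons to the exchange model (from ENDOR, or provisionally DFT), refit the mono-quinone's residual width with them included, and see whether the dimer's rate moves. Should the profile stay flat, report the range it allows. Structured residuals at every rate would instead point to a missing coupling or ion pairing.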